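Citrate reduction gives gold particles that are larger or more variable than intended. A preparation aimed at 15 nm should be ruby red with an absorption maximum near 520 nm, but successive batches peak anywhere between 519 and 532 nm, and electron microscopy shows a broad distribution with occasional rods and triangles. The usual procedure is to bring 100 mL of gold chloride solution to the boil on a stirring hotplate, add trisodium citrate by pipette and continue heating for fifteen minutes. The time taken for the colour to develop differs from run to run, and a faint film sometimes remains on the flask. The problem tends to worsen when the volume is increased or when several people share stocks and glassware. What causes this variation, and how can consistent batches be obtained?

The likeliest cause is uneven nucleation from dirty glassware and slow mixing, followed by ageing stocks. The film is deposited gold, which can seed the next batch.

Reserve a flask and stir bar, clean them with fresh aqua regia (in a fume hood, never capped), and rinse thoroughly with ultrapure water. Make citrate fresh, and keep a private gold stock in the dark.

For roughly 15 nm, bring 100 mL of 0.25 mM gold chloride to a rolling boil under reflux. Inject 2.5 to 3 mL of 1% trisodium citrate dihydrate in one shot with vigorous stirring, and boil for fifteen minutes.

Three batches should peak within about 2 nm of each other. If they don't, replace the gold stock. For larger quantities, pool good 100 mL batches, since bigger volumes mix and heat less evenly.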